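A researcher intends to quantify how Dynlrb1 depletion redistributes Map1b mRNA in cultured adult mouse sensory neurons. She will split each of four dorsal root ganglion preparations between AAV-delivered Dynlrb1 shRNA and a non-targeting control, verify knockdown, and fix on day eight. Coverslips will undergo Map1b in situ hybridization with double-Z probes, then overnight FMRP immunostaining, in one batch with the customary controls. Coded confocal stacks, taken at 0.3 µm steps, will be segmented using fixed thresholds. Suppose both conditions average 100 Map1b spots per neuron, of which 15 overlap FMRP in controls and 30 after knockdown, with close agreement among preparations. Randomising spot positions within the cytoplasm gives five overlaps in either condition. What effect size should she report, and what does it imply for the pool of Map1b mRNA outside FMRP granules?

Let's start with what makes a spot. Two adjacent Z probes must bind before the amplifier can assemble, so a lone probe stuck to a fixed neuron gives essentially nothing. Could sticky detection reagents still fool us? We would need about 15 extra false spots per neuron, located on FMRP and appearing only after knockdown. With one staining batch, unchanged totals and the customary negative probe to reveal such background, that is implausible.

Now let's ask what we would see with no recruitment at all. Overlap means that two signals fall within optical resolution, so larger or more numerous FMRP granules could catch more spots by accident. But that would raise the randomised count too, and we get five in both conditions. Some shared crowding within the cytoplasm could make five a slight underestimate, but it would take a large, knockdown-specific change to explain 30, and nothing here suggests one.

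So we can do the arithmetic. Raw overlap rises from 15% to 30%, and subtracting chance gives 10 and 25 spots. If we allow that only unassociated spots can overlap by accident, we divide by 0.95 and get about 10.5% and 26.3%. The ratio is 2.5 either way. The remaining pool goes from about 89.5% to 73.7%, the same proportional fall as the raw change from 85 to 70.

She should report a 2.5-fold increase in above-chance association, about 15 to 16 percentage points, alongside the raw twofold increase. The pool outside FMRP granules shrinks by only about 18%, so roughly three quarters of detected Map1b spots remain unassociated. We have a real redistribution at constant total count, although whether the outside pool is being translated needs a separate measurement.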